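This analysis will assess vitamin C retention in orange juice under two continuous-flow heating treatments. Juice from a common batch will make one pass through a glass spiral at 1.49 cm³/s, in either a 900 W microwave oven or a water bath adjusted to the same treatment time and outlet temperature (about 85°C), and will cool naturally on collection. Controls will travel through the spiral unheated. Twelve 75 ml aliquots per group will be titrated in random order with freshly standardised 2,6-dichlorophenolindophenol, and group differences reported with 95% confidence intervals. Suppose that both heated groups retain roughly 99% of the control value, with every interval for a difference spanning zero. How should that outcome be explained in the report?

Dichlorophenolindophenol is reduced by ascorbic acid, so the titre measures how much of the vitamin remains in its reduced form. Heating destroys ascorbic acid mainly by accelerating oxidation, to an extent set by temperature, time, oxygen and pH. Orange juice is protective because it is acidic and its citrate binds catalytic metal ions. Substantial loss at 85°C generally takes tens of minutes to hours, whereas even a 100 ml spiral would be traversed in roughly a minute, much of it below the outlet temperature. Microwaves act by heating the juice, so matched times and temperatures should produce similar losses.

Natural cooling adds some minutes of warmth, which might seem to blur the comparison. However, both heated groups share this step, the reaction slows as the temperature falls, and a total loss of about 1% leaves little room for cooling to have contributed anything important.

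The report should therefore explain that both treatments were too brief and mild to destroy much vitamin C. It should state that retention was about 99%, with no detectable loss relative to unheated juice and no detectable difference between heating methods. Because an interval spanning zero does not establish exact equality, the confidence limits will be quoted to show the largest loss or difference compatible with the data. The conclusion will be that, at this flow rate and outlet temperature, microwave and water-bath heating both preserved nearly all the vitamin C.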